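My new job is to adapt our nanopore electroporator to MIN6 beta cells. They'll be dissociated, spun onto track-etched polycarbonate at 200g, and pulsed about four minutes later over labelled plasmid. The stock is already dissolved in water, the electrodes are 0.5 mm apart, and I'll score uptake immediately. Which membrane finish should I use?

People will worry about salt in the DNA buffer, but this stock is in water. I'm more interested in the assumption that pressing something onto an opening seals it. Pressure gives proximity, while a seal may also need adhesion, and materials differ in how fast they provide that.

My cells have four minutes to close off the pores beneath them. On an unsuitable finish I'd probably see little uptake, and wrongly write MIN6 off as hard to transfect.

In INS-1 cells, the spin certainly doesn't make all surfaces equal. Bare and PVP-coated polycarbonate barely deliver, fibronectin doesn't seem to rescue them, and alumina is dramatically better, probably thanks to early sealing. For MIN6 that's only a suspicion, so I'll pilot all four finishes, with about 12 nm of alumina applied by atomic layer deposition at 90 °C. I'll hold the pulses and four-minute delay constant, and include INS-1 on alumina as a positive control. If MIN6 shares the problem, alumina should clearly lead. If everything is poor, I'll look for clumping before adding voltage.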